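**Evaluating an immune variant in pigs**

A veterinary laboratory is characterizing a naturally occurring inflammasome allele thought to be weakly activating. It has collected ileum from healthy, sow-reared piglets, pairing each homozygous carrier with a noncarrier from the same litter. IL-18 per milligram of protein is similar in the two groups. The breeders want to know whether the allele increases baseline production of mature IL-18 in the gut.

Pairing littermates leaves microbially induced IL-18 in both animals, where it can obscure a modest genetic effect. Derive germ-free piglets of both genotypes by caesarean delivery into isolators, and rear matched, colonized, specific-pathogen-free groups in parallel. Without commensals, noncarrier IL-18 should become scarce, while allele-driven IL-18 may persist.

Assay all four groups together, test whether the carrier excess is larger germ-free, and confirm cleavage by blotting. Because support is limited and comes from mice, verify that the background actually falls in germ-free noncarriers.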